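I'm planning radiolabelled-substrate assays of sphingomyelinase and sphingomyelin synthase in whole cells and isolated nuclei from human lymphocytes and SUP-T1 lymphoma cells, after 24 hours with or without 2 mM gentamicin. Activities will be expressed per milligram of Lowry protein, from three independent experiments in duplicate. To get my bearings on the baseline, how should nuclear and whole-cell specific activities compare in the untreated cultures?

The comparison depends on whether nuclei hold a larger share of each enzyme than of the cell's protein. Most sphingomyelin synthase is in the Golgi and plasma membrane, while sphingomyelinases are mainly in lysosomes and other extranuclear membranes. Nuclei have their own neutral sphingomyelinase and synthase activities, but also abundant histones and other proteins that enlarge the Lowry denominator. In these cells, with their scant cytoplasm, nuclei might hold roughly a third to a half of total protein. As an illustration, a nucleus with 10% of the activity and 40% of the protein would show a quarter of the whole-cell specific activity.

Co-purifying endoplasmic reticulum or mitochondria could inflate the nuclear figure, particularly as the outer nuclear membrane is continuous with the reticulum. To reverse the ranking, though, the nuclear fraction would have to retain roughly a third or more of all cellular activity. Carryover of a few percent in well-washed nuclei would not do that. It could still contribute noticeably to a small nuclear signal, so check calnexin and mitochondrial and Golgi markers before assigning all of that signal to the nucleus.

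I would expect both activities to be measurable in untreated nuclei but lower per milligram than in whole cells, in both lymphocytes and SUP-T1. The gap should be clearest for synthase and acid sphingomyelinase, and is less certain for neutral sphingomyelinase. Its size needs measuring in each cell type, using the same pH, detergent and substrate conditions for both fractions.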